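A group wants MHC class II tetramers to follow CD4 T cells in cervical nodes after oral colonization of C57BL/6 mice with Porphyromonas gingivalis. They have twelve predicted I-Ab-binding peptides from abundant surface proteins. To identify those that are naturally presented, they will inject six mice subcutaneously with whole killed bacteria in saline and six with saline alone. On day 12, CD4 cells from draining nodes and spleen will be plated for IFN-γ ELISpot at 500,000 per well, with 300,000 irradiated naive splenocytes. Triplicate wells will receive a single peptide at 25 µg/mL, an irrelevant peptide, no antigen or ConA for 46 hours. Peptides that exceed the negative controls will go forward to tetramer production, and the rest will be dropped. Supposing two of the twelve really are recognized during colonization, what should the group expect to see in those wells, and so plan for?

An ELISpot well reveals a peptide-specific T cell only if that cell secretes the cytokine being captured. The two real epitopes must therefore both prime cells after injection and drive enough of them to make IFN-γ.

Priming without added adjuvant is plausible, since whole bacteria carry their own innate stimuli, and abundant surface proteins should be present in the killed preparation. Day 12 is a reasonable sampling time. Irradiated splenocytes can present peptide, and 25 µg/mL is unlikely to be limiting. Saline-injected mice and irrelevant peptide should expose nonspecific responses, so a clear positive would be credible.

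A blank well is much harder to interpret. A finding from limited experimental evidence, which the protocol alone would not reveal, is that mice given whole bacteria can show no detectable recall to an epitope that really is recognized during colonization. The response is probably spread over too many epitopes, although neither that explanation nor the frequency of failure is established. Unless they are strongly dominant, both true peptides may look like the other ten, so negatives cannot be discarded.

The group should instead immunize with the peptides and put the bacteria in the wells. A workable subcutaneous dose is 100 µg of peptide plus 25 µg LPS in incomplete Freund's adjuvant, with one peptide per group so that responses can be attributed. Day-12 CD4 cells should be plated for IFN-γ as planned and recalled separately with peptide at 25 µg/mL and with killed bacteria, starting near 10⁸ and adjusting the dose against background. The splenocytes must then process the epitope from the organism themselves, for T cells that are already numerous. A peptide earns a tetramer when both responses, after subtracting no-antigen counts, exceed those of mice given only adjuvant.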